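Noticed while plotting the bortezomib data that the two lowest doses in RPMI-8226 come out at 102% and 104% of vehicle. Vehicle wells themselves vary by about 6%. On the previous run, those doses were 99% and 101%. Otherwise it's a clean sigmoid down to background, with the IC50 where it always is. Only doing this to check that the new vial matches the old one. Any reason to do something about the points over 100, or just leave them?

Just leave them. With vehicle wells varying by about 6%, readings of 102% and 104% are ordinary scatter around no effect, as were last run's 99% and 101%. Keep them in the fit as measured, since capping them at 100 would slightly bias the top plateau, and use the same fitting settings as before.

A clean sigmoid down to background with the usual IC50 is what you needed to see. The new vial matches, so go ahead and use it.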